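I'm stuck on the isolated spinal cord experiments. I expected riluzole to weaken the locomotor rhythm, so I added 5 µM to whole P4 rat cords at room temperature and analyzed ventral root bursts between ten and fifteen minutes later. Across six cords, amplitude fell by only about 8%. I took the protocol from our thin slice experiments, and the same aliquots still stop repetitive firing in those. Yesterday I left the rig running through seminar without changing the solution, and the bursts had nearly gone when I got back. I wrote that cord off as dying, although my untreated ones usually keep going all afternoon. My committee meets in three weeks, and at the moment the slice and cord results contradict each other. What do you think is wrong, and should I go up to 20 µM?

Most likely you're measuring before the riluzole has reached the network, so stay at 5 µM and apply it for longer. It is lipophilic and equilibrates much more slowly in a whole cord than in a thin slice, and at room temperature block may still be incomplete after an hour. Your seminar cord was probably showing the real effect, in which case your two preparations agree.

For the next experiment:

- Record 20 minutes of stable rhythm, then apply riluzole for 90 minutes as a starting point, longer if the effect is still growing. Interleave time-matched vehicle cords to exclude rundown.
- Plot burst amplitude, cycle period and left-right alternation in five-minute bins, since they may change at different rates.
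- When the bursts fade, stimulate a dorsal root with single shocks. A surviving short-latency reflex argues against a dying cord, although riluzole may reduce it.
- Try a long washout, but don't read poor recovery as death, because riluzole leaves tissue slowly.

I'd avoid 20 µM, where effects on transmitter release and transient sodium current make it harder to attribute anything to persistent sodium current. If 90 minutes does little, try 10 µM, or a hemisected cord to improve access. Bursting can continue through partial block, so before calling it resistant, follow the current itself with slow voltage ramps in a few ventral neurons under the same conditions, and set the exposure by when block levels off.

If yesterday's recording was saved, use it to choose a provisional analysis window, and check whether the original six were still declining at fifteen minutes. Five or six cords per group should be achievable before your committee meets.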